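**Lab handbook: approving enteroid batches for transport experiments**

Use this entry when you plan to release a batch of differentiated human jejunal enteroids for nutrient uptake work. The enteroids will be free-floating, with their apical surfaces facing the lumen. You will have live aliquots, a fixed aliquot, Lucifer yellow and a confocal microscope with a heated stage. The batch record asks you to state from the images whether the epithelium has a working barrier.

Always compare dye-loaded enteroids with and without EDTA before judging a batch. These enteroids accumulate Lucifer yellow at 37°C while intact, so rejecting bright ones would waste good cultures. Other labs' results vary, which is why you must see how yours behave.

1. Stain the fixed aliquot for actin or ZO-1. Polarity matters because apical-out enteroids do not accumulate dye and should be scored by exclusion.
2. Leave out small, round, thin-walled enteroids. These stem-like forms are reported to lack a proper barrier.
3. Shake the live aliquots gently in DMEM F12 with 100 µM Lucifer yellow for 30 minutes at 37°C. This loads the lumens. The entry route is unsettled, but the test does not depend on it.
4. Wash three times in dye-free medium that contains calcium. The junctions need calcium, and residual dye could refill a leaking lumen.
5. Write down the fraction of bright lumens. Your retention result applies only to these, since dark ones either never filled or drained in the washes.
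6. Hold the sample at 37°C and image 30, 60 and 90 minutes after the dye went in. Measure each bright lumen against its local background to see whether it keeps its signal.
7. Meanwhile, give a parallel loaded aliquot 2 mM EDTA for 30 minutes. A sharp drop relative to the untreated aliquot shows that junctions were holding the dye. If untreated lumens also fade, suspect leakage or bleaching.
8. If many lumens are dark, image a separate aliquot in dye before and after EDTA. This reveals whether they are keeping dye out.

Record a pass as "no gross disruption", because retention may miss mild damage. For a batch that stays dark in dye and fills only after EDTA, approve it on exclusion. For one that stays bright untreated and dims with EDTA, approve it on retention and state the fraction covered.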